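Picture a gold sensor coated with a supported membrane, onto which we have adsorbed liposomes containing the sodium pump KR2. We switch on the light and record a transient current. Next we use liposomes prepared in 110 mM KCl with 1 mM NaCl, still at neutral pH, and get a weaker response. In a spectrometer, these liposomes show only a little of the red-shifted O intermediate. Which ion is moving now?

You may say leftover sodium or protons, but KR2 also pumps potassium weakly. So prepare liposomes with the same 1 mM sodium, pH and ionic strength, replacing potassium on both sides with non-transported N-methyl-D-glucamine. Any signal that KCl adds above this baseline points to potassium. Confirm sustained transport by whole-cell voltage clamp. If O disappears, don't announce proton pumping, because O amplitude can shift while transport stays the same. Laboratories have had mixed results here, so test your own liposomes by titrating potassium with sodium held constant.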